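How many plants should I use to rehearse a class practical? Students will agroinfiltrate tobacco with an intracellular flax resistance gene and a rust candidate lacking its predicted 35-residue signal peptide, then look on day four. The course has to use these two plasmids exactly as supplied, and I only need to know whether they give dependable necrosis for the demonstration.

Best answer: That is a long deletion, and removing one function can carry off another unnoticed. Trimming a rust effector so deeply can destroy recognition along with secretion, probably because part of the mature protein goes too. This misleads people when they let the construct speak for the natural protein.

You are asking only about the plasmids themselves. The cut may well weaken the response, but a pair that leaves the leaf green is useless for your class whatever the reason.

So run an ordinary rehearsal. Six plants with two leaves each, repeated with fresh cultures, is a reasonable start. Put the pair and each plasmid alone on every leaf, use classroom conditions, and adopt the pair if it alone gives consistent necrosis by day four.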